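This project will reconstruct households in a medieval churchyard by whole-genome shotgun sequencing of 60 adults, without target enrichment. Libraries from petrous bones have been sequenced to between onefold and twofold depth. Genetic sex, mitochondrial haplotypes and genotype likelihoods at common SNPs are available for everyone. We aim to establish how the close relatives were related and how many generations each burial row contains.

Clustering on lcMLkin's k0, the unshared genome fraction, will provide provisional labels only, since well-covered parent–offspring pairs can cluster with siblings. Before generations are assigned, every first-degree pair will undergo two checks. After GLIMPSE imputation, ancIBD segments above 12 cM should span nearly all the autosomes for parent and child, versus roughly three quarters for siblings. Windowed pseudo-haploid mismatch rates should remain near 75% of the unrelated baseline for parent and child, but alternate among 50%, 75% and 100% for siblings. Concordant checks will override k0. Discordant or sparse results will leave the type unresolved.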